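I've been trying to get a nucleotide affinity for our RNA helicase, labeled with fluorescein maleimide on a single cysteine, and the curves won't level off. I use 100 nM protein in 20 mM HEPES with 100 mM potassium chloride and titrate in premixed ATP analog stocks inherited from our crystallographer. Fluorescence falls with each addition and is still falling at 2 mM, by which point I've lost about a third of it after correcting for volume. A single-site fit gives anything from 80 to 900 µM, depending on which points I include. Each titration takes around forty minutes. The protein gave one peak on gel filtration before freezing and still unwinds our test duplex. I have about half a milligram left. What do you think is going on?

I suspect most of that decline is something other than binding, so I wouldn't trust any of those fits. These are the likely causes, in order:

- The stocks may be dimming the dye. Unneutralized nucleotides and aluminum or beryllium salts are acidic, and yellow decavanadate absorbs blue light. Aluminum fluoride, if present, might also quench fluorescein nonspecifically, though that's uncertain for your label. Get the recipes, make fresh stocks, and use 50 mM HEPES at pH 7.5 to 8.
- Protein may be sticking to the cuvette or bleaching over forty minutes. Add 0.01% Tween 20 and close the shutter between readings.
- If the premixes contain ADP and a metal fluoride, you're titrating several equilibria at once, and trapping can be slow. Hold metal and fluoride constant, vary only ADP, and wait for a plateau.

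First, titrate the same stock into free fluorescein and measure the final pH, which costs no protein. Then give labeled helicase buffer additions on the same schedule. A fall in the first implicates the stock, while a fall only in the second suggests sticking. Try any aluminum fluoride stock on denatured labeled helicase too. If it dims free or bound dye at steady pH, switch analogs rather than subtracting the loss, since the two may respond differently.

For the real measurement, start with fresh ADP in separate samples incubated equally, spanning 1 µM to 2 mM, with magnesium 2 mM above nucleotide. Each 100 µL sample needs only 10 pmol, so you have plenty. If no saturable change remains, your label probably doesn't report binding, and I'd switch to mant-ADP competition with unlabeled protein.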